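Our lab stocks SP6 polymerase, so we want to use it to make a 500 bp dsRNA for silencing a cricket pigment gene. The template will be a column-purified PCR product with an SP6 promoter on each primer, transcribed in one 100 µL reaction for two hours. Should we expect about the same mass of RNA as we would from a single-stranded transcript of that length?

**Best answer:** I would budget for less. Both strands are to be copied from the same stretch of DNA, in opposite directions. When two copying machines have to pass each other, they probably stall or dislodge one another some of the time. Your primers set up just such meetings, so a single-strand estimate could leave you short of material to inject.

For SP6 this is only a suspicion. With T7 in vitro, facing promoters yield roughly three- to sevenfold less than promoters pointing apart, each into its own copy of the target. SP6 is a related enzyme, but the size of any penalty needs measuring.

Build a second template with outward-facing SP6 promoters about 225 bp apart and a target copy on each side, both in the same orientation. Cut at the outer ends, transcribe equal moles of the two templates, and compare full-length duplex after DNase, RNase T1 and purification. With T7, tandem terminators followed by that trimming also give fewer apparent multimers than run-off ends, but confirm that they stop SP6 before adopting them.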